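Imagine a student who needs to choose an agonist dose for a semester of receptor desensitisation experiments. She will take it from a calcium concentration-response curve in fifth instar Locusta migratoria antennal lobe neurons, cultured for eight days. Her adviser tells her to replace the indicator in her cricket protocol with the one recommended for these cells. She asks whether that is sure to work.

Yes, Cal-520 AM works in exactly those cultures and shows clear cholinergic responses. Several other common AM dyes give almost nothing usable in cultured migratory locust neurons, so with the cricket recipe she might dismiss a perfectly effective dose.

She should load at 8 µM for 90 minutes at 30 °C in HEPES-buffered L15. Each dish must then show that its own dye reports calcium, by brightening when she ends the recording with 5 µM calcimycin in calcium-containing medium. She builds her curve from cells that pass, and picks her dose from that.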